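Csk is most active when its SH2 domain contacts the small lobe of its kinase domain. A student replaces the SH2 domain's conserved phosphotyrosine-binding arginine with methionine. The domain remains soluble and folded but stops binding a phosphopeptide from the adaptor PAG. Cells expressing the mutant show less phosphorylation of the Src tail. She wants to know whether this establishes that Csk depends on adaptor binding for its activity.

Amide NMR signals report on each residue's surroundings, so they can expose local changes in a domain that passes folding tests.

**Why does she need that detail?** Removing the arginine might perturb the kinase-activating surface even without PAG. Both that defect and failed binding could reduce Src phosphorylation. The supporting evidence comes from Fes alone, so Csk needs its own test.

**What should she measure?** She should obtain assigned ¹H-¹⁵N HSQC spectra of peptide-free, ¹⁵N-labelled wild-type and mutant domains in identical conditions. She then finds Δδ = √[ΔδH² + (0.14 × ΔδN)²] and selects residues that disappear or exceed the largely unmoved population by about two standard deviations. Most importantly, she compares their positions with the SH2-kinase contacts in active Csk.

**What may she conclude?** If only pocket residues respond, lost binding is a reasonable explanation. If contact residues respond too, the mutant cannot separate the causes, although shifts alone do not demonstrate weaker docking. Adding PAG phosphopeptide to purified wild-type Csk would test activation without any mutation.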